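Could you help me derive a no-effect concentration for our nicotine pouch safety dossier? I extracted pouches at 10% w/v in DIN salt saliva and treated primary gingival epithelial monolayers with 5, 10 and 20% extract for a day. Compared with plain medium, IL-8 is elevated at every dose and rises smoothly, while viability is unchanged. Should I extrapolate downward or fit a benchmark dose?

Hold off on both, because that curve may belong largely to the saliva. Across your range, the salt solution alone can increase IL-8 by up to around 15-fold in viable monolayers. No curve fit can separate two things that you increased together.

1. Test pouch-free saliva at 1, 2.5, 5, 10 and 20%, reading supernatants neat, 1:5 and 1:25. The size of the response is not well established, so you need your own values.
2. Preset a tolerance from medium-control variability, and keep the highest percentage whose blank-to-medium ratio meets it.
3. If none does, extract in medium or move to full-thickness tissue, where IL-8 is less affected. Qualify tissue with 20–100% complete saliva apically, alongside buffer and air-exposed controls.
4. Repeat the pouch series with total saliva fixed. If you load more pouch to compensate, measure nicotine and other relevant constituents, since recovery can drop.
5. Confirm that a known stimulus remains detectable, and include further donors.

Fit your benchmark dose to extract divided by matched blank, and put absolute IL-8 and the vehicle effect in the dossier too.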